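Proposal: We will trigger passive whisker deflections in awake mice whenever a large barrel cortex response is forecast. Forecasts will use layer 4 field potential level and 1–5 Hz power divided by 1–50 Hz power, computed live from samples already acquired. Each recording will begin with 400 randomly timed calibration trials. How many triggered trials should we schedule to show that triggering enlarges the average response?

Review: Leakage of the response into its own predictors is the obvious concern, but a live system cannot use samples that do not yet exist.

My concern is that the trial budget rests on an index whose limits were set under anesthesia. An index moved out of its original conditions may ignore useful differences, and selections made with it then separate cases less cleanly. Here the narrow numerator may forfeit about a third of the predictable variance, probably because waking states differ well above 5 Hz. The trigger would pick large responses less reliably, and you would budget extra trials to detect a needlessly small effect.

In awake barrel cortex the numerator should be fitted to each recording, and the calibration block allows this. Hold back 120 trials. On the other 280, use five-fold cross-validation to compare bands with lower limits from 1 Hz upward and upper limits from 5 to at least 40 Hz. If fitting cannot be done during the session, start with 1–27 Hz. Then apply the trigger rule to the held-back trials, estimate the enlargement and its scatter, and calculate the number of triggered trials from those values.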